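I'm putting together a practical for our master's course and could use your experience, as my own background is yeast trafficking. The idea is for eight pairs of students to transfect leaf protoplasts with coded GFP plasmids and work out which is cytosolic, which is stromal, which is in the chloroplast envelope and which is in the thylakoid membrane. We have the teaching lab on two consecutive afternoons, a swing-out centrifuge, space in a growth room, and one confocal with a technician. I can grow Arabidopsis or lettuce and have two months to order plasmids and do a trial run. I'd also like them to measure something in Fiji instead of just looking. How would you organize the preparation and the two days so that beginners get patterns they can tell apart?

I'd use Arabidopsis, transfect on the first afternoon and image on the second. Stroma versus thylakoid is the difficult distinction, so provide reference images.

1. Order plasmids now: free GFP, RbcS transit peptide-GFP, OEP7-GFP and a published thylakoid fusion such as an LHCB-GFP. Prepare transfection-grade DNA at 1 µg/µl.
2. Sow weekly for unbolted four-week-old plants. If possible, use a reversed 12 hour light cycle, as protoplasts stay healthier when overnight light matches the plants' day. Rehearse by week five with the real timings, saving confocal settings and backup images.
3. On the first morning, prepare protoplasts yourself by tape sandwich, digesting for about an hour in 1% cellulase R-10 and 0.25% macerozyme. Wash in W5 at 100 g and resuspend in MMg at 200,000 cells/ml.
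4. Each pair transfects all four plasmids, mixing 100 µl cells, 10 µl DNA and 110 µl 40% PEG/calcium solution. After ten minutes, they dilute with W5, wash and incubate overnight at 22 °C under growth lights that stay on. In darkness, a thylakoid fusion can stall in the stroma, making two unknowns look alike. Not every fusion may need light, so compare lit and dark plates of both in your trial. Include a class mock.
5. Next afternoon, allow 20 confocal minutes per pair, imaging two samples each and pooling images. Excite at 488 nm, collecting 500–530 and 660–720 nm.
6. In Fiji, students use Plot Profile across five chloroplasts per construct. Cytosolic GFP lies outside, envelope GFP gives two flanking peaks, stromal GFP fills gaps between grana, and thylakoid GFP tracks chlorophyll.

Reduce the DNA if the trial shows aggregates. Lettuce is a useful fallback for bulk material, but needs its own trial.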